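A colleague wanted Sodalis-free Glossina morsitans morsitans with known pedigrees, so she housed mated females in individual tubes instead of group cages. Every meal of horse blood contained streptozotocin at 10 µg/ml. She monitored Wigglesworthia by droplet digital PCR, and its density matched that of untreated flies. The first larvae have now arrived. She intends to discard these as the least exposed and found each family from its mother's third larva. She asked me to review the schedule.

Normal Wigglesworthia counts and a first larva arise even at doses that sterilise the mother. Streptozotocin at 2.5–20 µg/ml atrophies the ovaries and ends deposition after cycle one, apparently by harming the fly directly. Digital PCR counts symbionts precisely, but it cannot reveal that damage. She should expect no third larvae and must keep every pupa she has.

She should also start new females on 0.5 µg/ml in every meal from emergence, feeding about every 48 hours and mating them at three to four days. Continued throughout breeding, this dose preserves fecundity while yielding Sodalis-free young. Her tubes make it easy to compare larvae per surviving female with untreated controls through at least cycle two. That check matters because the dose rests on evidence from one colony.

Offspring from each cycle should be screened by Sodalis PCR and microaerophilic culture, with untreated positive controls, and checked for normal Wigglesworthia and Wolbachia per host genome. She can then intercross cleared cohorts without drug and retest their progeny.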